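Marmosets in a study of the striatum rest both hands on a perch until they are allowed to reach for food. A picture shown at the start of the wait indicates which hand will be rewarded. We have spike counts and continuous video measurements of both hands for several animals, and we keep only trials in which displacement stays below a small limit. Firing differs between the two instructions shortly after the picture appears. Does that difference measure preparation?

Approximate firing as r = p(c) + bm + noise, where p(c) is preparation under instruction c, m is motion, and b is sensitivity to its command or feedback. Subtracting the condition means gives

Δr = Δp + bΔm.

Equating Δr with preparation requires bΔm = 0. Yet accepting trials with |m| < T guarantees only |Δm| < 2T, and b may be large. A brief, instruction-specific twitch can therefore produce transient tuning even when Δp = 0.

We must test Δm directly. Measure each hand relative to its pre-picture baseline, since a later reference could subtract the twitch. For motion features with within-condition covariance S, the best linear separation uses weights w = S⁻¹Δm, which is linear discriminant analysis. Cross-validate it on accepted trials across cue and delay, and compare accuracy with shuffled labels. Fit each marmoset separately, because opposing habits can cancel.

Above-chance accuracy makes Δr possibly movement-related, without proving that b is nonzero. Preparation claims should rest on tuning in animals with uninformative motion. Isometric contraction never enters m and requires electromyography.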